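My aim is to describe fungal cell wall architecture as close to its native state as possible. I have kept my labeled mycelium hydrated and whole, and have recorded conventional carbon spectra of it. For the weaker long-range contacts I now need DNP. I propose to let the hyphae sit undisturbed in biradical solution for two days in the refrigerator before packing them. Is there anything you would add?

I would grind the hyphae in the solution, even though you want them undisturbed. Passive exposure can yield an enhancement of about 1, meaning no benefit, regardless of how long you wait. The likely barrier is the compact, partly water-repelling wall. Give radical access priority, then test for damage by repeating your conventional spectra on ground material.

Dissolve AMUPol freshly to 10 mM in a 60:30:10 mixture, by volume, of d8-glycerol, D2O and H2O. With a pestle, grind about 5 mg of washed, damp mycelium in 50 µL for a full 10–15 minutes. If you worry that living cells will reduce the radical, wash well and work cold before you consider stopping sooner.

Run about 3 mg in a 3.2 mm sapphire rotor at around 100 K. From matched cross-polarization spectra, find I(on)/I(off) for the wall's 99–105 ppm peaks. At 600 MHz, something near 30, with a 3–5 second buildup, suggests success. Weak wall enhancement alongside strong solvent enhancement calls for more grinding. Experience with this preparation is narrow, so plan around your own measured ratio.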